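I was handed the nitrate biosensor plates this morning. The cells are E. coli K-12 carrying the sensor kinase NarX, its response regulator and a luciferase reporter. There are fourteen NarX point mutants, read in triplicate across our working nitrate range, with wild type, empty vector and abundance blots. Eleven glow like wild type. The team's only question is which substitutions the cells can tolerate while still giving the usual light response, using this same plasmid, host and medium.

The natural first move is to compare each light curve with wild type, and here that is right. It would mislead me if I were assigning contributions to kinase activity, because a weakened enzyme can still drive full output. Then I would need autophosphorylation assays. But the team is asking only about the cellular response, under the very conditions measured. I'll compare the curves, check the blots for the three defective mutants, and list the other eleven substitutions as tolerated for light output in this biosensor.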